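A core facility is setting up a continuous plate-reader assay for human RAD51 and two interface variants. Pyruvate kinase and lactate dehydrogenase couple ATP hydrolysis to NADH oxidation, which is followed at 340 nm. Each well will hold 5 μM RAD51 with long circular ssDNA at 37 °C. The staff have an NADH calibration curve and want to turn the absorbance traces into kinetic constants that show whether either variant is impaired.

Find each protein's DNA optimum, starting near three nucleotides per protomer, and compare kinetics there. The reasoning follows from what produces the signal.

One NADH is consumed per ATP hydrolyzed, so the calibrated, blank-corrected rate of NADH loss gives v, provided that the coupling enzymes keep pace. At saturating ATP, write v = [E]k(r), where [E] is the protomer concentration, r is nucleotides per protomer and k is apparent turnover.

Each protomer covers three nucleotides, so tightly binding protein is fully accommodated near r = 3, here 15 μM nucleotides. If occupancy alone mattered, k would then stay flat. Instead, wild-type activity declines. Shorter filaments might leave fewer active sites between neighboring subunits, but the cause is unknown.

Now write k(r) = P × f(r), where P is peak turnover and f is the fraction retained. At equal protein concentrations:

v(variant)/v(WT) = [P(variant)/P(WT)] × [f(variant)/f(WT)]

The last factor equals one when both proteins are at their peaks. With excess DNA, wild type can lose proportionally more, canceling a nearly twofold defect whatever the detector. This dictates the procedure.

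1. Measure every protein at 0, 5, 10, 15, 20, 30, 50 and 150 μM nucleotides with 1 mM ATP. A flat tail alone does not locate P.

2. Compare heights and positions. A lower, unshifted peak that added DNA cannot restore argues against weak binding. A rightward shift suggests faulty binding or assembly, so verify protein concentrations, test binding directly and present entire curves.

3. Examine the zero- and low-DNA wells. Because fold stimulation is P/k(0), give absolute rates too.

4. At the common optimum, run triplicates from 5 μM to 1 mM ATP and fit v = kcat[E][ATP]/(Km + [ATP]). At saturation alone, Km drops out.

Direct evidence for masking is limited to one variant, so locate the peaks in your actual coupling mixture. Strand exchange requires its own assay.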